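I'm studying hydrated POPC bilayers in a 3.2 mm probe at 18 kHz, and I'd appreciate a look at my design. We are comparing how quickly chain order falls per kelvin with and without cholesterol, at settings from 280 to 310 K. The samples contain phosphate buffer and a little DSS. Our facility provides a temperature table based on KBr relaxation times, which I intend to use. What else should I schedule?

Schedule a session to test that table. At these temperatures, KBr relaxation is an insensitive thermometer, and your warmer points exceed its calibration limit of about 296 K. It may depart from the KBr shift by around 10 K and make an interval look 50% wider, even when it echoes the set points. That would flatten both lipid slopes. The evidence across laboratories is inconsistent, which is why you should measure it locally.

First, collect bromine T1 and shift at three or more settings, using 18 kHz and your working gas flows. Convert T1 as the facility does. For the shift, remove field drift and subtract 1 K for every 0.025 ppm increase from a slow-spinning anchor of known temperature.

Next, read water against DSS in each lipid sample: T ≈ 96.9(7.83 − δ), in kelvin with δ in ppm. Make sure the peak is distinct from other hydroxyl signals. A dry sample would need a methanol rotor, but your internal water can also reveal radiofrequency heating.

Finally, tabulate absolute temperatures and spans. Accept the water scale if a second span lies within 1–2 K of it, and report the differences. Without any agreement, give slopes for all three scales.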